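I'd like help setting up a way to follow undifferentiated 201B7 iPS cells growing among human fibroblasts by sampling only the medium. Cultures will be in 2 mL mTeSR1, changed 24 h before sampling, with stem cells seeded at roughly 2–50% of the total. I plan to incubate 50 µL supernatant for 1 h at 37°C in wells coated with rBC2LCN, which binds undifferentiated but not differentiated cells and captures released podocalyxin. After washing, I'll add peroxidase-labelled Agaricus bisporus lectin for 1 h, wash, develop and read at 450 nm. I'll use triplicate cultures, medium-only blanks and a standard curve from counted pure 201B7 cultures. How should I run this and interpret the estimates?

Your colour comes from material that both binds rBC2LCN and carries the O-glycans recognized by the Agaricus lectin. Fibroblasts release plenty of glycoproteins, but these would need the fucosylated capture motif to give a signal or compete for the coating. Fibroblasts essentially lack it, and unbound material is washed away before detection. At your lowest fraction there are 49 fibroblasts per stem cell, so each would need about 2% of a stem cell's output to double the estimate. That is unlikely given this selectivity. With no stem cells present, I would expect a reading near the medium blank, which one fibroblast-only culture can confirm.

The signal also depends on how much each cell releases and for how long. Matching the line, medium, volume and 24-hour interval to your standards covers the main variables. Growth alongside fibroblasts might shift output somewhat, but probably little compared with your 25-fold range.

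Run it as planned. Spin the supernatants to remove cells and debris, count the pure standard cultures at collection, and put standards and blanks on every plate. Dilute standards and high samples in mTeSR1 to stay within the linear range. Subtract the blank, interpolate cells/mL, and multiply by the dilution factor and 2 mL. Read the result as the approximate number of undifferentiated 201B7 cells present over the preceding day, treating anything within three SDs of the blank as undetected. Converting it to a percentage requires a separate total cell count, since the seeded proportions will drift as the cultures grow.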